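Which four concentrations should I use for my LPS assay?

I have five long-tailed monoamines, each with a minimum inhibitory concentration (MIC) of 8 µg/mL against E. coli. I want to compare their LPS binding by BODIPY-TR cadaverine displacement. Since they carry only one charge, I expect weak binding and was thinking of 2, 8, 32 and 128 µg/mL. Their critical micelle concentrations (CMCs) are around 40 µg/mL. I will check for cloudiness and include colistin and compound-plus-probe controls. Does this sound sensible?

Spreading doses widely to reach a plateau is standard, but it assumes that more binding always gives more fluorescence. With compounds like yours, the signal can peak near the MIC and fall from about twice the MIC. Your 32 and 128 µg/mL wells could read falsely low and even reverse the ranking.

Use 1, 2, 4 and 8 µg/mL. One charge need not mean weak binding, and a quarter of the MIC can already displace much of the probe.

The decline probably occurs because released probe gathers in mixed monoamine–LPS micelles and quenches itself. Your checks could all miss it. It can start at roughly half the pure compound's CMC, the wells can stay clear, and the compound-plus-probe control lacks the necessary LPS. Colistin does not turn downward, so it cannot vouch for your range either.

Here is how I would run it.

1. Titrate one or two compounds from 1 to 32 µg/mL with LPS present, and find the peak.

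2. Run the four low doses in replicate, using exactly the same LPS, probe, buffer and incubation time. Slide the series down if the peak comes early. Add doublings if the response is still small and climbing.

3. Convert each fluorescence reading F to 100 × (F − F0)/(Fref − F0). F0 comes from LPS plus probe, and Fref comes from the same mixture with excess colistin, such as 60 µg/mL.

4. Inspect every curve for a drop larger than replicate error. Show those points as suspected quenching, but leave them out of binding fits. Do not take the peak as saturation.

5. Convert doses to molarity and compare compounds at matching concentrations on the rising portions.

The evidence behind this window is narrow, and the micelle explanation has not been directly tested. Your turning point probably depends on lipophilicity and the compound-to-LPS ratio, which makes step 1 worth the extra wells.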